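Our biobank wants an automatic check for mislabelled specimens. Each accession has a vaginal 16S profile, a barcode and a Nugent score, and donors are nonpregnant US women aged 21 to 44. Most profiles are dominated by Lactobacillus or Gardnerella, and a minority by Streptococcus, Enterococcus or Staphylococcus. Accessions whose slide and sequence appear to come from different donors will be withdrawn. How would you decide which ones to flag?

Any such check treats disagreement between two measurements as evidence of a mistake. That requires knowing what agreement looks like for every kind of specimen. Where a scale was never designed for some kinds, correctly labelled material may break the expected relationship routinely, and the filter will selectively remove it.

The tempting rule here is that a low Nugent score must accompany abundant Lactobacillus reads. By the point system, your Enterococcus and Staphylococcus profiles ought to score 4–6. A filter built that way would condemn many sound accessions and strip the bank of some of its rarest communities.

In fact, 0–3 is the most common result for both. The cause hasn't been determined, but a low score with few Lactobacillus reads is ordinary for these samples and should not trigger a flag.

Build your expectations from pairs with securely documented identities. Assign subtypes using fixed reference centroids, then tabulate blinded scores for each. Keep Streptococcus-dominated IV-C1, Enterococcus-dominated IV-C2 and Staphylococcus-dominated IV-C4 apart, because IV-C as a whole gives mixed results. Flag only combinations that are unusual for their own subtype, remembering that individual C2 and C4 slides can score higher. Before withdrawing anything, re-examine the slide, record rods and cocci separately, and trace the barcode.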